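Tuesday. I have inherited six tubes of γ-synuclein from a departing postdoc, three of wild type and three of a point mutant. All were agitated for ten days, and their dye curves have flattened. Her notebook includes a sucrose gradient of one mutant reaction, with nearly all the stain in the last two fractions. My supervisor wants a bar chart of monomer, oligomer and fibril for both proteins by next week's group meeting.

It is tempting to call the mutant fully fibrillar, but that gel only tells me the protein sank a long way. Dense oligomers can end up in 50% sucrose too. Seeing fibrils on a grid would not tell me their share of the mass. What I can exploit is that such oligomers can stay up during a short spin in buffer alone, so I need to take the fibrils out and count them first.

I will resuspend each tube, avoiding sonication because it would break fibrils into pieces that pellet poorly. After setting some aside for total protein and a comparison gradient, I will spin a known volume in reaction buffer at 100,000g for 30 minutes. Densitometry gives me s, the supernatant concentration over the unspun concentration.

I cannot stop there, or I would be calling soluble oligomers monomer. I will have 10–50% step gradients ready so that the supernatants go on at once, for 4 hours at 113,000g. Unspun reaction, fresh monomer and preformed fibrils each need a parallel tube, so I must book several runs.

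Every fraction goes on SDS-PAGE, bottom included, and I will correct for volumes. The fresh protein sets my monomer zone, probably 10% sucrose and above it in the tube. That zone's share of the protein recovered from the supernatant is m. Anything deeper is oligomer.

My bars will be 100(1 − s) for fibril, 100sm for monomer and 100s(1 − m) for oligomer. They total 100 even if I lose protein, so I must also compare recovered with loaded amounts.

Then I will negatively stain the bottom fractions with and without pelleting. If short fibrils survive the first spin, I will extend it and confirm that it clears the fibril control. If the pellet is not clearly fibrillar, I will label that bar "pelletable material".

I should not presume the answer. Hidden dense oligomers are known mainly from one variant, and my two proteins could differ. The legend will say that small or fragile oligomers may score as monomer.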